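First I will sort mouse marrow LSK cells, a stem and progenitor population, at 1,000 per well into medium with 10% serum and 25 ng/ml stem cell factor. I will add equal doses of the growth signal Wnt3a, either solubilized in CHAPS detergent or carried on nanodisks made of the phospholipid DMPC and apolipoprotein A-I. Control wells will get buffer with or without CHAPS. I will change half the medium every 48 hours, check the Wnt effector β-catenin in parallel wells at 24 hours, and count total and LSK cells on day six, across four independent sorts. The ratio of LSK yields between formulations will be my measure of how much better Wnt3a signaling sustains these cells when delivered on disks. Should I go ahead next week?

Your ratio reflects Wnt3a delivery only if the carriers do nothing themselves, or if you can subtract what they do. CHAPS could injure membranes, and repeated feeding will keep it present, but your buffer wells with and without detergent will reveal that. I would dismiss it as a hidden problem.

Wnt3a may also lose activity between feeds. It carries a fatty acid and tends to aggregate once detergent is diluted, although serum proteins partly protect it. If disks keep it active for longer, that is a legitimate delivery advantage and belongs in your measurement.

The disks themselves are harder to dismiss. Apolipoprotein A-I wrapped around phospholipid is essentially nascent HDL, and because yours start without cholesterol, they will draw it from cell membranes and serum lipoproteins while exchanging their own lipid. Cholesterol efflux alters membrane organization and cytokine receptor signaling in blood progenitors, so it could change their response to stem cell factor. Serum will buffer this, but each medium change supplies fresh disks. Over six days, even a 15% difference in expansion per day compounds to about 2.3-fold. The effect could run either way, and none of your controls contains disks.

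Would the β-catenin check separate these explanations? It can show that Wnt signaling is active at 24 hours, but both formulations could activate it while the carrier drives the difference on day six. Four independent sorts would simply reproduce that bias. I am confident that the confound exists, though much less sure of its size.

I would go ahead only after adding empty disks, matched for DMPC and apolipoprotein A-I and fed on the same schedule. Within each sort, divide the LSK yield from each Wnt3a formulation by that from its own carrier, then compare those gains. Also include wells with the Wnt inhibitor Dkk1 in both Wnt3a arms, so that you credit canonical signaling only with the advantage that disappears when it is blocked.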